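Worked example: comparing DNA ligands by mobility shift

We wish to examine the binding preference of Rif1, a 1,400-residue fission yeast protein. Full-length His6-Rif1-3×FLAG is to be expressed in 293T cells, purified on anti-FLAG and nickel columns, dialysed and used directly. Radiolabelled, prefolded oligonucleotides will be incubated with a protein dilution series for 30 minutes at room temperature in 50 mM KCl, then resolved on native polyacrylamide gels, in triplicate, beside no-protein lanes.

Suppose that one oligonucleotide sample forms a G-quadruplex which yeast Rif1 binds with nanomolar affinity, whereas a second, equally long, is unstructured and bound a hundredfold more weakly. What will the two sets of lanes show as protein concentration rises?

Let's start with the no-protein lanes. Each shows fast-running free DNA, although folding can make equally long oligonucleotides migrate differently, so we compare each with its own control. Binding to a protein of roughly 155 kDa will retard either substantially.

Could the tags spoil the comparison? They are short, flexible additions, and would have to cripple binding or erase a hundredfold preference to change our answer. A modest affinity change is possible, but both DNAs meet the same protein, and nothing here suggests such a drastic effect.

We might also wonder whether the quadruplex survives. It is prefolded, and 50 mM potassium at room temperature favours keeping it that way, so substantial unfolding in 30 minutes is unlikely.

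As Rif1 rises through the nanomolar range, we therefore expect the free quadruplex band to fade while slow complexes build up, possibly as several bands or material near the well. The unstructured DNA should remain mostly free over that range, shifting weakly only at the highest concentrations. With probe well below the dissociation constant, it would need roughly a hundred times more protein for the same shift, which our series may never reach.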